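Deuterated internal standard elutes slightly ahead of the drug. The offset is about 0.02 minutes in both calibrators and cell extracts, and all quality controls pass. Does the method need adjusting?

No, the method is fine as it is. Deuterated compounds commonly elute slightly early on reversed-phase columns because they interact a little less strongly with the stationary phase. Your offset is only 1.2 seconds, it is the same in calibrators and extracts, and the quality controls pass.

A shift matters only when it exposes the drug and standard to different ion suppression, which is unlikely while the peaks largely overlap. If your quality controls are made in cell extract, you already have good evidence against that. If they are in solvent, spike a few blank extracts at low and high concentrations in the next batch and look for results within 15% of nominal.

Make sure the integration windows capture both peaks fully, note the expected offset in the method, and carry on with your samples.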